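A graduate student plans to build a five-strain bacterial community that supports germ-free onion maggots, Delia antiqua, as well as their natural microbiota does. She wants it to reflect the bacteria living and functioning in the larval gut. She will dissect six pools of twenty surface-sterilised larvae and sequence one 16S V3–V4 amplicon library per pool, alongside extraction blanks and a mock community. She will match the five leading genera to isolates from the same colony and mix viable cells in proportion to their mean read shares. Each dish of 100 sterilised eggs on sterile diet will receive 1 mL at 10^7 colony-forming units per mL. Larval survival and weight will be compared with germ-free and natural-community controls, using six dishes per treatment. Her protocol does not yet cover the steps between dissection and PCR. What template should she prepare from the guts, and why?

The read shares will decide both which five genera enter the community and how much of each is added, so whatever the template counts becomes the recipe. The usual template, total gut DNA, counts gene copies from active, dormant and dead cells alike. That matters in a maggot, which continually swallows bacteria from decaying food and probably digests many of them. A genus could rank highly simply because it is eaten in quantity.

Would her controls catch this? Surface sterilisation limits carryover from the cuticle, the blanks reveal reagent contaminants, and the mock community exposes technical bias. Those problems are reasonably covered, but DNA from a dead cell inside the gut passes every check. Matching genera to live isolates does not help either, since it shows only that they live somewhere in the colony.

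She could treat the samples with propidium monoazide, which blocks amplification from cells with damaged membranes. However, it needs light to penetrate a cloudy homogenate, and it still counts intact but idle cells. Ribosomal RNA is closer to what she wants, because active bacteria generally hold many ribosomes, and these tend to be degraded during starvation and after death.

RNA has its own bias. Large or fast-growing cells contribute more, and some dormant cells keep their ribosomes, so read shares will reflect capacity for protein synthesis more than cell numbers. Which of those quantities does her recipe need? She will measure out viable cells, so she needs an estimate of cell numbers. Using RNA would count activity twice, since a genus whose cells are each more active would also be given more cells. That could let one member overwhelm the rest, and nothing guarantees that a young larva will restore the balance before its growth or survival suffers.

She should therefore use total genomic DNA, extracted with bead beating so that tough cells are represented. Dead cells and differences in gene copy number will still bias it, but probably less than ribosome content would, and every strain she adds will be alive regardless of the template.

How RNA and DNA profiles differ is not consistent across laboratories, so this is a starting choice to verify. Her planned controls will show whether the mixture matches the natural community, with survival below the germ-free level indicating harm. She should also culture survivors' guts to see whether the intended proportions held.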